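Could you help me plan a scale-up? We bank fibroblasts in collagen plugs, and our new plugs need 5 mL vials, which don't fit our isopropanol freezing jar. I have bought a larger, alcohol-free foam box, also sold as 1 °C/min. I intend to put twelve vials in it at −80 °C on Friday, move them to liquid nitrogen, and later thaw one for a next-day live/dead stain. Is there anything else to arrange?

Yes, record a cooling curve first, even if Friday slips. Containers with the same rating can differ about threefold in cooling time, and you have changed both insulation and load.

Put a logging probe rated for −80 °C in a 5 mL vial holding your usual volume of freezing medium. Add eleven filled vials, seal the lid around the wire, and follow your whole routine, including any refrigeration. Log every minute until the reading settles, for about four runs.

Divide 30 °C by the minutes taken from −10 to −40 °C. You want roughly 1 °C/min. If it is much faster, or reaches −80 °C within an hour, add insulation or thermal mass and remeasure. Then keep the load, starting temperature and shelf constant, and let the slowest run set the earliest nitrogen transfer.

Your stain could pass cells that die days later. A good curve cannot guarantee recovery either, so freeze a few pilot plugs. Compare dead fraction, total cells, spreading and VEGF secretion with unfrozen plugs from that batch at 24 and 96 hours after thawing.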